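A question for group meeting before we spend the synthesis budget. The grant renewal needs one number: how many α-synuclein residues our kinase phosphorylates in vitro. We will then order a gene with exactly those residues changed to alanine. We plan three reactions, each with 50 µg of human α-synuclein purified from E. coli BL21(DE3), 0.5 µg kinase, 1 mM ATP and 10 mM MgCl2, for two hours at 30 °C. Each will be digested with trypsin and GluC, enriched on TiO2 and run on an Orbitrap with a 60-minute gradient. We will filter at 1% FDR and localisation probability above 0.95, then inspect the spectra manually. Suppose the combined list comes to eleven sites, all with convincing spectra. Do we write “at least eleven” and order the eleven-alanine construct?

The spectra could mislead through false identifications or misplaced phosphates, but the filters and manual inspection address both. The lysine-rich repeats and acidic tail make coverage uneven, which two proteases reduce and “at least” accommodates. Eleven is also chemically possible, since α-synuclein has eighteen serines, threonines and tyrosines. ATP and magnesium alone should not appreciably phosphorylate those residues in two hours at 30 °C.

However, “at least” protects only against missed sites. It still asserts that this kinase put a phosphate on all eleven, and nothing in the design tests that. The E. coli host has protein kinases of its own, so the substrate could arrive carrying traces of phosphate, although laboratories differ on whether they detect such background. The kinase preparation could also bring a copurifying kinase, which the added ATP and magnesium would support equally well. Such background would usually be slight, but TiO2 concentrates rare phosphopeptides while discarding the unmodified ones that would show how rare they are. With 50 µg of substrate, about 3.5 nmol, even 0.1% occupancy supplies about 3.5 pmol before losses, ample for a convincing Orbitrap spectrum.

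Three reactions made from the same stocks would reproduce that background, and pooling their lists favours the inclusion of marginal sites. All eleven may be genuine, but a wrongly attributed one would make the grant number false and put an unnecessary substitution into a protein whose membrane binding and aggregation are sensitive to sequence.

It is clear that the list alone cannot justify the claim, so the wording and the order should wait. Run three parallel reactions with an identically purified kinase-dead enzyme, using the same substrate batch, ATP and workup, and compare phosphopeptide intensities site by site. Then write “at least” the number reproducibly and clearly raised by the active kinase, and order alanines at those positions.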